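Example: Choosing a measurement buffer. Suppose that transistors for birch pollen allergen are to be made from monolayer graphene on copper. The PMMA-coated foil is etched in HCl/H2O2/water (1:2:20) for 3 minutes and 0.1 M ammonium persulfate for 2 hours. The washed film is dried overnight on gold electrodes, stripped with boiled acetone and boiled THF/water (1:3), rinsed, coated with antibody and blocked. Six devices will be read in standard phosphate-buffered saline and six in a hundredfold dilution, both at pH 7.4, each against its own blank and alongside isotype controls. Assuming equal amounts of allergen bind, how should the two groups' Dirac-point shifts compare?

Let's ride along with an allergen molecule. The etchants and hot solvents are gone before any protein arrives, so we meet an intact antibody and are held a few nanometres above the graphene, carrying a modest negative charge at pH 7.4. In standard PBS, counterions crowd around us, with a Debye length of about 0.75 nm, and the graphene barely feels our charge. At hundredfold dilution, that length grows to about 7.5 nm, comparable to our height.

Do we stay in the same state while waiting to be read? Low salt can alter binding, but equal bound amounts are stipulated, and a brief stay is unlikely to unfold us. The dilute buffer can also take up carbon dioxide and acidify. Erasing our charge would require a fall to about pH 5.5, far more than expected during a short reading in fresh buffer, and the blanks and isotype controls would reveal drift.

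Could leftover PMMA hold us too far away? A thin residue would weaken both groups' signals, but extra distance penalises the high-salt group more, so it wouldn't reverse the order.

We should therefore see clearly larger Dirac-point shifts in the hundredfold dilution, plausibly severalfold or more, with small or near-blank shifts in standard PBS. The exact factor depends on antibody orientation, and the diluted buffer is the better choice for reading.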